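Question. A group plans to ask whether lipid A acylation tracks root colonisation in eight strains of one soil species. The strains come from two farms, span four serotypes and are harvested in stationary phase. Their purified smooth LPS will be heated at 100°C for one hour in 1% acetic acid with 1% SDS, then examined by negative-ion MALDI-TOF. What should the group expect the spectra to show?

Model answer. A single inherited processing step is being applied to samples whose requirements may differ. Those far from their own best conditions underperform, and the shortfall gets mistaken for a property of the sample. In medaka fish eggs, for example, two expression plasmids tie at the customary injection site, although one yields far more protein than the other in the yolk.

Here the strains are the candidates, and hydrolysis is the custom. Readily cleaved strains should give representative spectra. A resistant one will release less lipid A, possibly an atypical fraction, while its intact LPS goes almost unseen. This could create or conceal a link with colonisation. Resistance probably reflects core structure, but its frequency is unknown, and serotype does not reliably identify it.

Conditions adequate for several strains can fall about fourfold short in acid, SDS and time for another. The group should therefore verify on silver-stained gels that treatment removes each strain's O-antigen ladder. Resistant samples need hourly sampling over four hours in 2% acid and SDS, then 4% if necessary, to find the mildest effective treatment. Their spectra should be inspected for damage, including lost acyl chains, and confirmed by hydrolysing an independent preparation in 1 M acetic acid.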